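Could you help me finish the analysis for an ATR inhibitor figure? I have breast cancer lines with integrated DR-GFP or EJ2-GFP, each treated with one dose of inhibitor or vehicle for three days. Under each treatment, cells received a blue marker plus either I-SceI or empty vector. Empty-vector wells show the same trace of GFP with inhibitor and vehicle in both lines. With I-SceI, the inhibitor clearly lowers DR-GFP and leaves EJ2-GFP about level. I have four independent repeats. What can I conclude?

Calling the level EJ2-GFP result an artifact would be a mistake here, and would send you into assays you do not need. Inhibition gets hidden when a drug raises reporter fluorescence independently of the nuclease, filling in for lost repair. That would call for remeasurement with pre-cut, non-replicating plasmids. Your empty-vector wells had the same exposure and show no rise in either line, so the standard analysis is appropriate.

1. Select live, single, blue-positive cells, and hold the GFP gate constant across treatments within each line.
2. Record the GFP-positive percentage for every well, and subtract the small matching empty-vector value.
3. Divide the inhibitor value by the vehicle value within each repeat.
4. Plot all four ratios for each reporter with a confidence interval, and show the empty-vector values alongside them.

If the intervals bear out your description, conclude that the inhibitor reduces homologous recombination, with no detectable change in microhomology-mediated end joining at this dose and duration. The width of the EJ2-GFP interval tells readers how large an effect you could have missed.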